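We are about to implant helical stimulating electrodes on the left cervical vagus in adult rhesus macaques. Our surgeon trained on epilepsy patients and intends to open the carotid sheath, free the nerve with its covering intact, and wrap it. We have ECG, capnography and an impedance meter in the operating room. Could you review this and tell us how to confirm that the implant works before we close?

Change the dissection so that you separate the sympathetic trunk first. In rhesus it usually runs beside the vagus and sometimes merges with it. Wrapping the intact bundle can stimulate both nerves and reverse the cardiac response, even with normal impedance.

1. Free about 3 cm of vagus and trace the trunk throughout under magnification. If you cannot find it, suspect fusion.
2. Dissect a distinct trunk away. Where the nerves merge, open their shared adventitia or epineurium and part them, sparing the fascicles.
3. Seat both contacts, then the anchor, keeping the trunk outside every coil.
4. Under propofol with spontaneous breathing, deliver 30-second biphasic trains at 30 Hz and 100 µs per phase, resting at least 30 seconds before and after each.
5. Increase from 0.2 mA until breathing reproducibly slows by more than 20%, typically near 1 mA.

Expect little cardiac slowing, and do not add current to obtain it. If the heart accelerates, look for enclosed sympathetic tissue, reseat and retest. Evidence for that warning sign is thin, so inspect the coils regardless.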